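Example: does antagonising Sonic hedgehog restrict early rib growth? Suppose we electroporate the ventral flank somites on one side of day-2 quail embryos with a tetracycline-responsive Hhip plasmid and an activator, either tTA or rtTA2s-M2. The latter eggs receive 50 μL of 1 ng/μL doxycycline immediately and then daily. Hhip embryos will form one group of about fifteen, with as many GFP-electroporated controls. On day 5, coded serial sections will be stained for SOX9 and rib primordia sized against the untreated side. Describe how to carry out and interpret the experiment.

The point to consider before pooling is whether both activators deliver the same treatment. Without doxycycline, tTA is active, whereas rtTA2s-M2 needs it, so dosing immediately should start Hhip expression within hours in both. Any lag is short against a three-day experiment. The applied solution is 1 μg/mL, ample for this sensitive activator, although it will dilute in the egg, so deliver it directly over the embryo. Weaker induction would shrink the pooled effect, but would hardly create or reverse one.

Doxycycline itself can affect cartilage and metalloproteinases, but generally at sustained micromolar concentrations. Your 50 ng daily dose disperses to roughly tens of nanomolar, and it reaches both sides, so it is an implausible cause of a one-sided defect.

Electroporation can also damage somites or miss the sclerotome. Damage sufficient to shrink ribs would show in the GFP controls, while a fluorescent tracer will reveal targeting.

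Go ahead with one Hhip group. Inject the plasmids and tracer into the flank somite cavities, drive the DNA ventrally, and keep stage, pulses and total DNA consistent. Give the GFP controls the same mix of activators and dosing, and record each embryo's system. Check fluorescence the next day and exclude poorly targeted embryos before measuring. On day 5, sum SOX9-positive rib area across the serial sections, multiply by section spacing, and calculate one treated-to-untreated volume ratio per embryo over matched segments. Compare these ratios between groups, marking the two systems on the plot.

I would expect control ratios near one and lower ratios with Hhip, especially for proximal rib. That would support a requirement for Hedgehog signalling, chiefly Shh at this stage, in early rib formation, without distinguishing specification, survival and proliferation. An unchanged ratio is informative only if reduced PTCH1 or GLI1 confirms that signalling was blocked.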